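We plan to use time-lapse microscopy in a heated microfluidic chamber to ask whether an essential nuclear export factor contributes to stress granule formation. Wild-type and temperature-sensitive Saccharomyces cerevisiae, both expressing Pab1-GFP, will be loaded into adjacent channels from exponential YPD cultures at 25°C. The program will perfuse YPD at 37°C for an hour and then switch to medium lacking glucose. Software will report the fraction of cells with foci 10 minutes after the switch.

First, we will establish whether wild type still forms granules after the same heating program. An hour at 37°C inhibits this response in cells grown as ours will be. Without that check, an almost empty mutant channel could be credited to the export factor when heat alone would have produced it.

Second, we will set up that check as separate wild-type runs with 0, 10 and 60 minutes at 37°C. Each will be scored 10 and 30 minutes after glucose removal, next to a channel that keeps its glucose. Spot detection settings will be the same throughout.

Third, all runs will be compared with the unheated 10-minute frame. Granules ordinarily start to disperse by 30 minutes, so using the unheated 30-minute frame could make a weak response resemble recovery. It remains to be seen whether extra starvation restores foci in preheated cells, which is why we include the later frame.

Fourth, we will select the program. Normal induction after the hour will let us keep it, and full but late induction will make later scoring an option. Persistently low induction will send us to a 10-minute shift with medium already at 37°C.

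Fifth, we will validate any shortened program. Ten minutes is enough to reduce granules in esa1-L254P cells, but our allele could need longer. We will require foci in shifted wild type and in the unshifted mutant, together with loss of function in a separate export assay.

Sixth, if the brief shift leaves the factor active, we will place its gene under a tetracycline-repressible promoter and apply 10 μM doxycycline for 2.5 hours without heating. This treatment allows granules to form. We will check depletion by Western blot and induction in doxycycline-treated wild type.

We will report a granule defect only when the factor is demonstrably disabled and the mutant falls below a matched wild type that responds normally.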